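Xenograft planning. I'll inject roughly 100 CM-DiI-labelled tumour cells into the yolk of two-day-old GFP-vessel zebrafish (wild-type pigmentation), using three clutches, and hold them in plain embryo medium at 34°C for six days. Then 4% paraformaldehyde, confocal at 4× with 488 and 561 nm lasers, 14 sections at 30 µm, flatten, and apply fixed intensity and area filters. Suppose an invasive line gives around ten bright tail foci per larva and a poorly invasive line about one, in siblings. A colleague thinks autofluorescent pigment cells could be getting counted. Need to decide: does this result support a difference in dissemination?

Your colleague's mechanism is possible, since these larvae will be well pigmented at eight days. Xanthophores can autofluoresce and iridophores can reflect light, although melanophores mostly absorb it. However, siblings imaged with the same settings should have about the same pigment background. The poorly invasive group limits that background to roughly one counted focus per larva, even if every one is false. To explain your result, the invasive line would have to induce about nine extra bright pigment objects per tail, which is implausible. Subtracting a shared background would actually increase the fold difference.

CM-DiI can also persist in debris or macrophages, so not every focus is necessarily a living tumour cell. That would overturn the comparison only if the invasive line shed far more labelled material, and nothing you describe suggests this. It mainly limits how literally you can treat the counts as cell numbers.

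Yes, the result supports greater dissemination by the invasive line, and pigment cells do not explain the gap. A few uninjected siblings run through the same filters would show whether the single focus in the other group is background, but the comparison does not depend on that, and you needn't suppress pigmentation.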